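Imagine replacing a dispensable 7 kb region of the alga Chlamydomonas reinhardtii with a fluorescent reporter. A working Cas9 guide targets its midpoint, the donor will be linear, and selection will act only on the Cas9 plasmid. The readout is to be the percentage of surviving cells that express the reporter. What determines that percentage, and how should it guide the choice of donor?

With E edited and U unedited survivors, the edited share is E/(E + U). Selection does not require integration, so donor performance matters, and here each arm lies 3.5 kb from the cut. In Plasmodium knowlesi, this share falls only gradually over kilobases, and 800 bp arms regain much of what 400 bp arms lose. That relationship isn't established in algae, so compare both lengths at 3.5 kb with one guide and cell batch. Count after recovery, because free donor can inflate the apparent E earlier. Choose the higher-scoring donor, then isolate and genotype clones.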